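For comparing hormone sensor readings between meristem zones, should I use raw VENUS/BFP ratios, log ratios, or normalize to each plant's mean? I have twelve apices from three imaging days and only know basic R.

Use log ratios, and compare zones within each apex. Logs make a halving and a doubling the same size, and within-apex differences cancel any multiplicative effect of plant or imaging day. Raw ratios are fine for images. Dividing by each plant's mean adds nothing to a paired comparison, and that mean depends on how many nuclei you sampled in each zone.

1. Subtract background from each channel, then calculate log2(VENUS/BFP) for each nucleus. Exclude saturated nuclei and those with BFP near background, but keep those with low VENUS, since that is your signal. If many reach zero or below, sum each channel across the zone before taking the ratio.

2. Define zones by position or morphology, without looking at the ratio, and stick to one cell layer.

3. Take one median per zone per apex, because your sample size is twelve however many nuclei you measured. With one row per nucleus in a data frame called d, use `m <- with(d, tapply(log2(VENUS/BFP), list(apex, zone), median))`. Give each apex a unique name across days.

4. Calculate the differences with `x <- m[, "center"] - m[, "periphery"]` and run `tt <- t.test(x)`, which is a paired test. Then `2^mean(x)` and `2^tt$conf.int` give the fold difference and its confidence interval. A result of 0.8 means the center is 20% lower.

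5. Plot one line per apex with `matplot(t(m), type = "b")`, and check that all three days show the same trend.

For three or more zones, test a few planned pairs and correct them with `p.adjust(p, "holm")`, where p holds your p-values. A mixed model becomes worthwhile if some apices lack zones or you add genotypes or treatments.

Before calling a small difference hormonal, look at BFP alone. Slowly dividing cells can accumulate more of the stable reference protein, lowering the ratio without any change in hormone. Also, if your sensor uses pRPS5a-driven VENUS-2A-TagBFP, that backbone reads low at the Arabidopsis inflorescence meristem center even without a degron. Calculate the same differences for a matching nondegradable line, call them x0, and use `t.test(x, x0)` to see whether your dip is deeper. Without that control, report a central dip but leave its meaning open.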